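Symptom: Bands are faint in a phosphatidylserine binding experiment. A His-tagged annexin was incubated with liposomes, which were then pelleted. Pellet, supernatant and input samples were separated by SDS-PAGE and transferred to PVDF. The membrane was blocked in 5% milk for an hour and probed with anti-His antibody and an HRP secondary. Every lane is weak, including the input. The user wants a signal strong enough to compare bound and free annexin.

Keep blocking first, and troubleshoot this as an ordinary western blot.

Blocking order is a concern when lipids are spotted on a membrane and a protein must bind them there. In that assay, blocker added beforehand can suppress binding, possibly by covering the small head groups, so blocker and test protein are added together. These samples, however, went through SDS-PAGE. The lipid binding took place in the tube, and the target on the PVDF is a protein. The weak input lane also points to loading, transfer or detection.

1. Check the protein concentration and run a fresh gel. Include a dilution series of the input and a His-tagged protein known to be detectable. Load equal proportions of pellet and supernatant.
2. Wet the PVDF in methanol, equilibrate it in transfer buffer, and transfer with no trapped bubbles.
3. Stain the membrane with Ponceau S and the gel with Coomassie. If much protein remains in the gel, lengthen the transfer. Wash off the Ponceau.
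4. Block for one hour at room temperature in fresh 5% milk in PBS with 0.1% Tween 20 (PBST), or in the blocker that the antibody supplier recommends. Some anti-His antibodies work better in BSA.
5. Incubate with primary antibody at the recommended dilution, for one hour at room temperature or overnight at 4°C. Wash four times for 10 minutes each in PBST.
6. Add the matching HRP secondary for one hour, and repeat the washes. Leave azide out of these buffers, since it inhibits HRP.
7. Apply fresh substrate and take several exposures, choosing one without saturation.

If the known tagged protein is also faint despite good transfer, titrate or replace the antibodies. If only the annexin is faint, load more and check that its tag is intact. Once the input is clear, compare the fractions against a control without liposomes.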